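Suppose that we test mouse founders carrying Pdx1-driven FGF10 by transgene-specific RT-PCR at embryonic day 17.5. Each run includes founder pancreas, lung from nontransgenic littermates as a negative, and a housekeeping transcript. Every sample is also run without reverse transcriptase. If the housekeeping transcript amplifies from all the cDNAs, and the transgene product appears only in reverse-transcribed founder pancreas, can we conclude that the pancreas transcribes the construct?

Contaminating genomic DNA is the familiar worry, but it would also give a product without reverse transcriptase.

A subtler question arises whenever an organ outside a promoter's published territory serves as a blank, because supposedly exclusive markers often turn up in overlooked cells. In the brain, for example, the NG2 stain used for precursors of myelin-making cells also labels some dividing immune cells. Likewise, Pdx1-driven FGF10 can persist in lung, probably by preserving progenitors that normally use the promoter only briefly.

For that to spoil a control, however, the lung must carry the construct. These lungs come from nontransgenic littermates, so they have no transgene to express, whichever lobe is taken. They are valid negatives, and show that the primers do not report the lung's own Fgf10. Read the result in the usual way, and conclude that the construct is transcribed in founder pancreas.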